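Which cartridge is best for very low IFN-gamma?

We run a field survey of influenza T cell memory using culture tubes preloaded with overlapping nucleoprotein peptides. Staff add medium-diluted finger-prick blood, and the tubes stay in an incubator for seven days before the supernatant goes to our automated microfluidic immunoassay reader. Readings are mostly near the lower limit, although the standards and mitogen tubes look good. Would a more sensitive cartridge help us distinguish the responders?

The detail that stands out is peptides spending seven days in whole blood. Proteases probably degrade them before they can sustain a response, leaving little IFN-gamma for any reader to detect. Before changing cartridges, load your tubes with low-endotoxin recombinant nucleoprotein at 5 µg/mL final. Your peptides are better used overnight or with separated mononuclear cells. The evidence is slim and experience differs across labs, so confirm it locally: run protein and peptide tubes side by side, harvesting after one night and one week, with known responders and unexposed controls where available.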